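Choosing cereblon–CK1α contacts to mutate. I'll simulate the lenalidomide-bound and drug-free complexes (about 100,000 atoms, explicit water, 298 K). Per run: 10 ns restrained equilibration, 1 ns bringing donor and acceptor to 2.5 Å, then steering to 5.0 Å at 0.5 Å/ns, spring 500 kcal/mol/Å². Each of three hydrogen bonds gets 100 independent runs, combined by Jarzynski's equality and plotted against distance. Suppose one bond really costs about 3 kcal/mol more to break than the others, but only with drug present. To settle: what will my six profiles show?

I'll start with the timescales. Each pull covers 2.5 Å in 5 ns, whereas water rearranges in picoseconds and local side-chain motions take roughly tens to hundreds of picoseconds. Most of the surroundings should keep up. The spring allows fluctuations of about 0.03 Å, so the distance will track its target closely, and its vibrational period of roughly 40 fs is comfortable for ordinary time steps.

My main concern is whether 100 runs capture the low-work trajectories that dominate Jarzynski's average. With kT at 0.59 kcal/mol, a roughly Gaussian work spread of 0.6 kcal/mol implies 0.3 kcal/mol of dissipation, and a spread of 1 implies about 0.85. A hundred runs handle either to within a few tenths. To create or hide a 3 kcal/mol difference, I would need a spread approaching 3 kcal/mol in some profiles but not others. That seems unlikely for such a short, slow, local pull, and it should show up as one or two runs carrying nearly all the weight.

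I also wonder about starting at 2.5 Å, which compresses a typical nitrogen–oxygen hydrogen bond by roughly 0.4 Å. That adds perhaps a couple of kcal/mol at the start, and could distort comparisons if I read only the endpoints. Measuring each rise from its own minimum removes the offset.

I therefore expect all six profiles to dip to a minimum near 2.8–3.0 Å and then climb as the bond opens, possibly flattening around 4–5 Å as water replaces the contact. The three drug-free curves should have similar rises. With lenalidomide, the stronger bond should rise about 3 kcal/mol further than the other two, clearly above the sampling error, even if the drug also shifts all three. That is the contact I would mutate first, through whichever partner contributes a side chain.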